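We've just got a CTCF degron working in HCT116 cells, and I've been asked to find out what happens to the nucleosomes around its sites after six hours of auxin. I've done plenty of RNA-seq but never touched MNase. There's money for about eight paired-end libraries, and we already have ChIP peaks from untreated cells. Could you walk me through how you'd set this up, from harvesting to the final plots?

I'd use the eight libraries for untreated and six-hour auxin cells, with two independent replicates and two digestion levels each, because digestion differences can mimic nucleosome changes. Confirm depletion by western blot at each harvest.

Practise on spare cells first. Lyse a million per reaction on ice in 10 mM Tris pH 7.5, 10 mM NaCl, 3 mM MgCl2 and 0.1% NP-40. Wash, resuspend in detergent-free buffer with 1 mM CaCl2, and try a twofold MNase series for ten minutes at 37°C. Units differ between suppliers, so stick with one lot. Stop with 10 mM EGTA, treat with RNase and then SDS and proteinase K, and purify. Choose doses giving roughly 50% and 80% mononucleosomes.

Digest treated and control samples side by side, prepare libraries with few PCR cycles, and aim for 100 million pairs each. Align with Bowtie2, remove blacklisted regions and take fragment midpoints.

In light, unfixed digests, bound CTCF sites can yield central fragments of about 122 to 137 bp, so the usual nucleosome window may count CTCF as nucleosome. Track these separately and start with 162 to 188 bp for flanking nucleosomes. This varies between protocols, so set limits for each dose by plotting length against distance from the motif in untreated cells. The central fragments may include fragile nucleosomes, which H3 ChIP at both doses can test.

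Centre your ChIP peaks on their CTCF motifs and orient them by strand, since peak summits blur the pattern. Use deepTools for depth-normalised averages and heatmaps spanning 1 kb either side, with promoters lacking CTCF as controls. In the longer fragments, expect the central gap to fill and the flanking arrays to weaken at both doses. Sites that barely change may retain CTCF, which ChIP-qPCR in both conditions can check.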